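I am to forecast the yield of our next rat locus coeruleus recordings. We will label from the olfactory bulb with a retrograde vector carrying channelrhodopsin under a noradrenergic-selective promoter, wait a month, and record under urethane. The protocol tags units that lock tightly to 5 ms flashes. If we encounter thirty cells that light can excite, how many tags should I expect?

I can't assume thirty, because the protocol recognises only one style of positive response. Criteria based on conspicuous examples miss the understated ones. Microarray analysts meet this when a high score threshold erases real DNA deletions that cover only a few probes.

For me, the small quantity is photocurrent. These membranes charge slowly, so 300 pA might bring a spike in 6 ms, while 60 pA needs about 50 ms. The thin evidence available suggests fifteen to twenty tags, with the rest wrongly called unlabelled.

I should count those slow cells too. Relayed excitation seems unlikely, as activating these neurons appears to inhibit untransduced neighbours. Other groups' findings are uneven, so I'll check that in slices and confirm selective expression histologically.

I'll add twenty 1 s pulses at about 20 mW, 20 s apart. A consistent increase over the preceding second (p < 0.01), with matching waveforms, will earn a tag however poor the locking.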